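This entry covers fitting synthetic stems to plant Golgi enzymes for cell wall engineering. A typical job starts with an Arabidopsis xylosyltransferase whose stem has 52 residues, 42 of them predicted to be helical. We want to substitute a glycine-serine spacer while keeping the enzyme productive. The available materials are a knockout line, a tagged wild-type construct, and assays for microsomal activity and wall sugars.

1. Estimate the spacer's residue count as (1.5 × helical residues ÷ 3.5) + nonhelical residues, which here gives 28. Helices are compact, so copying the native count would add considerable reach.

2. Order spacers of about 4, 28 and 52 residues together. Either extreme can impair an enzyme that tolerates the middle length. The estimate has not been validated, in plants or elsewhere, so the series is your check.

3. Express each beside wild type in the knockout line. Measure wall product and activity per unit of enzyme, including cleaved forms with intact catalytic domains, because these can contribute activity.

4. Compare Golgi and endoplasmic reticulum localization, since retention may signal a defect that another length can correct.

5. Decide whether the stem is replaceable from the most active construct. A single complete rescue is sufficient under the tested conditions, while a single failure says little. Without a rescue, explore lengths near the best.

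6. Check turnover and self-association before adopting the spacer, because a fully active enzyme may still be short-lived or poorly assembled.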